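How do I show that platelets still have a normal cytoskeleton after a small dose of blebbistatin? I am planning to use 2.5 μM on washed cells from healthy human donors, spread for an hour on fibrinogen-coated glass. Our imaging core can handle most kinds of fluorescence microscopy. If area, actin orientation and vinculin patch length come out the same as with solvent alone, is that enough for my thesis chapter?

Measure how densely the bundles and adhesions are packed, using super-resolution, and compare that with controls. Your proposed measurements stay essentially normal under mild myosin inhibition. In this system, 3 μM blebbistatin reduces actin intensity per bundle width, makes myosin IIA clusters fainter, and spreads vinculin into bigger nanoclusters containing fewer localizations. The likely reason is that weakened myosin still maintains shape but pulls and crosslinks less effectively.

Start with three arms from every donor: solvent, your 2.5 μM dose and a 3 μM positive control. Let the cells spread for 60 minutes at 37 °C in Tyrode's HEPES with 1.8 mM CaCl2. Wash them, give them 15 minutes in 3% paraformaldehyde and permeabilize. Do the staining for all arms at once, or a labelling difference could pass for a drug effect.

For actin and myosin, ask the core for τSTED at a pixel size of 20 nm. Use Star635P-phalloidin for actin and Alexa Fluor 594 for myosin IIA. Draw a line perpendicular to each bundle, add up the actin intensity along it and divide by the bundle width. For myosin, segment clusters by thresholding and use their median intensity.

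For vinculin, ask for STORM. Label with Alexa Fluor 647, postfix in 2% paraformaldehyde for 10 minutes and image in photoswitching buffer. Restrict DBSCAN to the adhesions, with a radius of 17 nm and a 15-point minimum as starting values, and report cluster area and localization density.

Compare the arms as groups. These numbers aren't calibrated against force, so any claim about contractility needs micropost arrays, where you should expect about half the force to be gone at just 1 μM.

Your positive control should show less actin per width than solvent. If it fails to, troubleshoot before interpreting a normal result. Once it does, test your dose on all three readouts, and if packing is reduced, write that the platelets keep their shape but have a loosened cytoskeleton.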